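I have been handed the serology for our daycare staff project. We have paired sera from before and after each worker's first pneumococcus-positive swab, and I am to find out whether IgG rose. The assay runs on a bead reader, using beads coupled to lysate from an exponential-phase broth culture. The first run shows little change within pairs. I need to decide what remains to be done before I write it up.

My beads may be short of the relevant antigens. Carried pneumococci grow as biofilms, whose proteins differ from those of broth cells, so broth lysate could flatten a real rise. I will confirm by crystal violet staining that our strain forms good biofilms, since a poor former would add little. Then I will couple equal amounts of identically prepared 24-hour biofilm and broth lysates to separate beads, and rerun every pair with negative controls on both. I cannot assume the size of the gap on beads. Until I have both readouts, I will not write "no change."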